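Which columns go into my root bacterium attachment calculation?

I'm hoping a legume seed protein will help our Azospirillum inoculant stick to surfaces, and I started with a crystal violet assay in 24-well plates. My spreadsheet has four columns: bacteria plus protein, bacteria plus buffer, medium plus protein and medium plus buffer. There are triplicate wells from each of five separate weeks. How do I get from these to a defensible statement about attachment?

Use medium plus buffer as the blank for both bacterial columns, and present medium plus protein on its own as an interference control.

It is natural to want to subtract the protein-only column from the treated cultures. That works only if the protein holds equal amounts of dye with and without cells, and it can hold much more without them. You could erase a real improvement or turn no effect into apparent inhibition. The likely explanation is a protein coat on the plastic that bacteria reduce, but this hasn't been established, and your own controls are the best guide to your system.

Call your columns Cp, Cb, Sp and Sb, in the order you listed them. Assuming they shared a plate and the same handling, proceed like this:

1. Average each set of triplicates and chart all four columns as they are.

2. Work out Cp − Sb and Cb − Sb for each week. The gap between them is D = Cp − Cb. Run your test on those five gaps, since the fifteen wells are not independent.

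3. Calculate I = Sp − Sb and publish it next to D.

4. See whether Sp is clearly bigger than Cp. If so, subtracting it would leave less than no biofilm, so it is the wrong background. Don't patch that with zeros. A smaller Sp doesn't certify it either.

5. Bracket the effect from D − I to D. This supposes that cultures keep somewhere between none and all of the interference, and sampling error comes on top.

The bracket matters especially because you hope for an increase. A positive D below I could be nothing but stained protein, so confirm it by imaging or plating attached cells. A D comfortably above I is more convincing. If D is about zero, write "no detectable change in staining". A clearly negative D can't be blamed on extra dye, though you could only see one if Cb is well above Sb.

If I proves trivial, either blank will do.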